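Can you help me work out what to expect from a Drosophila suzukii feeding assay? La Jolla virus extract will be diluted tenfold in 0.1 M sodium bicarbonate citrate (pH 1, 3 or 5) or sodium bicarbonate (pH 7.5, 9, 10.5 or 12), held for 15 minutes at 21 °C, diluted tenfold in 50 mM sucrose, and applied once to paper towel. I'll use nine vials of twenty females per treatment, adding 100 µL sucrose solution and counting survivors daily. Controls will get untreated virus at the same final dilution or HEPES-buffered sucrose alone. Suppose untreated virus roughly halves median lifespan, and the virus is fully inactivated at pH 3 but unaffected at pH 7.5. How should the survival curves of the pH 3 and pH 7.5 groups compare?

If this assay misled while both controls behaved, the likeliest source would be the treatment buffer, since neither control contains it. Buffer that killed flies could make inactivated virus look active, while buffer that deterred feeding could make active virus look inactivated. After both dilutions, however, the flies receive only about 9 mM buffer in roughly 45 mM sucrose, applied once and followed by daily fresh sucrose. Dilute citrate near pH 3 is mild for a fly that feeds on acidic fruit, and this much sodium bicarbonate is unlikely to harm flies or stop them drinking their only food. To erase a twofold lifespan difference, the buffer would have to cause substantial mortality or sharply cut the ingested dose. Neither is likely in these two groups.

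The controls also cannot reveal whether the virus experienced the intended pH. The extract makes up only a tenth of the incubation, so it should barely shift 0.1 M buffer at pH 3, where citrate buffers well. Bicarbonate at pH 7.5 can drift upwards as carbon dioxide escapes, but little should happen during 15 minutes in a closed tube. Further drift on the towel would matter only if it destroyed most of the virus before the flies fed, and nothing given suggests such sensitivity to mild alkalinity.

The pH 3 group should therefore survive much like the HEPES-sucrose controls, while the pH 7.5 group should follow the untreated-virus curve. Both curves should start together, then separate as infection develops, with the pH 7.5 group reaching 50% survival in roughly half the time. The pH 3 flies will still eventually decline on a sugar-only diet, but their median lifespan should be about twice that of the pH 7.5 flies.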